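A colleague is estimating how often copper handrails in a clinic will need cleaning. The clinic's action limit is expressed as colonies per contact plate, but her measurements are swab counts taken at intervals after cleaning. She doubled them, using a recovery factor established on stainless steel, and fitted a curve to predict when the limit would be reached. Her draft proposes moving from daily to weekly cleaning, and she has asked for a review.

Keep daily cleaning until the curve has been rebuilt from contact plates taken on the rails themselves. Doubling allows for ordinary swab losses on an inert metal. Copper can open a further gap, with contact counts 100–1,000 times higher, apparently because injured bacteria can recover on gel but cannot withstand being rubbed off and eluted. The rails could exceed the limit long before her curve predicts.

At each interval, take contact plates and swabs from neighbouring, equal areas of copper and comparable steel. Use matching media and incubation, and plate all the swab liquid. Compute G = mean log10(contact count) − mean log10(swab count) for each material. G(copper) − G(steel) shows what a steel calibration misses.

Old counts can be multiplied by 10 raised to G(copper) only if that gap proves consistent for this product. Blanks cannot be converted, and they make the gap a lower bound.

She should not simply substitute a factor of 1,000. The evidence comes from wet laboratory inocula, and spores, copper-tolerant organisms or fresh deposits may narrow the gap.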